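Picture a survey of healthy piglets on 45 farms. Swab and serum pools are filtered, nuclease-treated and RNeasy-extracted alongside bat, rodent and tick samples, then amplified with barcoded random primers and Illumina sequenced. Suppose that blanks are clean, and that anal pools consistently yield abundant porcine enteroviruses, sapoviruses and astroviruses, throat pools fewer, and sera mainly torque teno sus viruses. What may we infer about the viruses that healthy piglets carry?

Because the pig samples were processed beside bat, rodent and tick material, we should consider whether viruses could have crossed between tubes or been assigned to the wrong barcode. Such transfer usually contributes a small, patchy share of reads, resembles the viruses of the source animal and tends to appear in blanks too. Here the blanks are clean, and the viruses are abundant, recurrent and characteristic of pigs. They also sort by body site, with enteric viruses in anal swabs and torque teno sus viruses in blood. Stray wildlife material would not produce that pattern, so we can attribute them to the piglets.

We may infer that apparently healthy piglets on these farms commonly carry viruses. Enteroviruses, sapoviruses and astroviruses are shed prominently from the gut, the throat yields fewer, and torque teno sus viruses dominate what we detect in serum. Our pools describe carriage at the group level, and show that finding these viruses in a herd need not signal disease.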